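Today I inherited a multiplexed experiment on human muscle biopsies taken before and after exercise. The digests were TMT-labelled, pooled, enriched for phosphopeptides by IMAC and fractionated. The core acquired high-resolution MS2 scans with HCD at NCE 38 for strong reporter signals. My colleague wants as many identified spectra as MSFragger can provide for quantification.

The energy that releases reporters also removes most serine and threonine phosphates. Covering retention with a variable modification therefore buys me little. I'll untick it and rely on labile offsets of 0, 79.96633, 159.93266 and 239.89899 at S, T and Y, which handle multiple phosphates by their sum. With TMT, I anticipate only a few percent more matches than a hybrid of both settings, against roughly 15% without labels. Hybrid would tie near NCE 25. Support for so small a gain is thin, so I'll check one fraction at 1% FDR.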